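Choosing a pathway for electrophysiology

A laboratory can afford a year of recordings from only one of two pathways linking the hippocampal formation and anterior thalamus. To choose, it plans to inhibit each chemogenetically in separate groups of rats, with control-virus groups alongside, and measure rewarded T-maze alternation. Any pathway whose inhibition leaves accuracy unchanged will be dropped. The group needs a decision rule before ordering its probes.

A pathway should be dropped only after a test that could have revealed its contribution. On a stationary maze, partly inhibited rats may compensate by recognizing the arm they just visited. Cleaning leaves its visual and tactile features intact, so an important pathway can appear irrelevant. Build in a rotated condition, which makes all intramaze cues unreliable.

1. Set up a symmetrical, rotatable cross maze among prominent landmarks.
2. Train for about twelve standard sessions of eight trials. Give at least four drug-free rotation sessions before testing that version.
3. For each sample, block north, start from south, and force the rat east or west for food.
4. On rotated trials, lift the rat out and turn the maze 90° or 180°, either way. Balance angle, direction, and sample side, with no more than two identical values in succession. Constant half turns would teach rats to re-enter the same physical arm.
5. Block whichever arm now points north, open both goals, and release from south. Bait and score by the room location opposite the sample. Keep handling and delay, near 10 seconds if feasible, equal across versions.
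6. Test every group under ligand and vehicle, counterbalancing drug order and ideally task order. Confirm similar baseline accuracy and running times, and control accuracy well above 50% with rotation.
7. Estimate the virus-by-drug interaction for each pathway in each version. Test the three-way interaction with task before describing any deficit as specific to rotation.

Retain a pathway that shows a deficit in either version. Set one aside only if Bayes factors favor spared performance with rotation too, and treat inconclusive results as unresolved. If both qualify, compare their effects directly.

The evidence for rotation is still narrow, and its advantage may partly reflect difficulty. Directional cues also survive it, so the recording plan should not assume that the chosen pathway codes landmarks.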